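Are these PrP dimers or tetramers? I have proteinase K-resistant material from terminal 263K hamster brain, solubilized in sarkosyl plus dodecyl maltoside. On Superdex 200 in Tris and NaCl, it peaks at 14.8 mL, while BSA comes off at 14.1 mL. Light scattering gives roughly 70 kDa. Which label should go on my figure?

Neither is justified yet. Large prions apparently stick to the column until your sample's micelles release them near BSA, and those micelles can dominate scattering too. Run load and peak on velocity gradients with monomer and size standards, including one gradient containing detergent. If the methods disagree, report the sedimentation bound. Terminal-brain material like yours is usually hundreds of kilodaltons to megadaltons, depending on the lab, whereas early-infection or in vitro amplified material can be mostly small oligomers. Labs' findings are mixed, so test yours. Meanwhile, write "size undetermined, probably large multimers".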